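A hasty reader, seeing a mutant of the cancer protein EWS/FLI barely activate a reporter gene through an isolated DNA repeat, would call it dead. Yet that mutant can work fully when the repeat sits in its natural promoter, possibly because neighbouring factors help. A stripped-down test can fail a molecule that works in company.

Consider a worked case.

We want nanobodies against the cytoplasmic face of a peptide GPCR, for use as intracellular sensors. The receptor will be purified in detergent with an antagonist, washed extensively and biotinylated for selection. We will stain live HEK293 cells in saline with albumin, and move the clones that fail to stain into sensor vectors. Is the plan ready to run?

Not yet, because it classifies molecules by their failure in a setting that lacks a former companion. When a third component supplies contacts or holds a shape, leaving it out makes real partners look indifferent. The bare cell corresponds to the isolated repeat, and the antagonist to the neighbouring factors. Some outward-facing binders could therefore become useless sensors. Unlike a promoter, however, a receptor has no single complete setting to restore, so several drugs need testing.

Nanobodies selected on supposedly empty receptor can bind cells only when a particular ligand is present, possibly because they touch both receptor and drug. Stain every clone with vehicle, the exact purification antagonist, an agonist and two dissimilar antagonists. Preincubate with 10 µM ligand for 30 minutes at 4°C, add an equal volume of nanobody to reach 250 nM for an hour, and keep ligand saturating through acquisition. Leave clones that are negative throughout unassigned, and test them on permeabilized cells before building sensors.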